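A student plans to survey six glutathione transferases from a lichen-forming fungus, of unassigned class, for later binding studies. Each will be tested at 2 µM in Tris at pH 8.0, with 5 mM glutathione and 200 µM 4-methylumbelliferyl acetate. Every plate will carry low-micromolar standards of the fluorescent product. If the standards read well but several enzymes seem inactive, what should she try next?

An insensitive reader can be dismissed, since it would have missed the standards too.

More telling is that varied candidates all face one customary setting, which handicaps any that perform best away from it. Cool-adapted fat cells, for reasons unknown, can lose their advantage in maximal respiration when assayed at the usual 37 °C. Here the custom is adding glutathione, and she might abandon enzymes that work without it.

Fungal class A isoforms can cleave this ester slowly unaided, and glutathione quickens some while rendering others undetectable. Her enzymes may or may not behave likewise. She should repeat all six at zero and 5 mM glutathione for an hour, scoring each condition against its own enzyme-free blank. A slope that appears only at zero, and is absent from a mock purification, would support the suspicion. She could then test inhibition of that glutathione-free reaction as her binding assay.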